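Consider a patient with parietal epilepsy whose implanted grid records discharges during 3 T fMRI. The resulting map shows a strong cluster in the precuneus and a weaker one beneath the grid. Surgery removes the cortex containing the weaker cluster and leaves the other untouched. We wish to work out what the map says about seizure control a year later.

A cluster's score reflects both activity and measurable signal. Contacts attenuate signal within about 1.75 cm, and they are placed near suspected foci. The true focus may therefore rank second, so sparing the leader need not mean missing it. Only sparing every significant cluster is a miss regardless of rank. Hence predict poor outcome only then, call this map indeterminate, and keep partial cases out of the main comparison. The mechanism is unproven and laboratories disagree, so check cluster-to-contact distances and outcomes in your own series.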